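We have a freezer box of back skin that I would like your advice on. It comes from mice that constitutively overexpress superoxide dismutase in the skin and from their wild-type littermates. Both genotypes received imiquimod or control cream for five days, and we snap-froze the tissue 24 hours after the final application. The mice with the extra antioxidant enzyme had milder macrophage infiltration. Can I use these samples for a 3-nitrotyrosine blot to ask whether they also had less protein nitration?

Yes, use what you have. Next-day tissue can mislead when the antioxidant is a short-acting injected drug such as tempol, because nitration rebounds between doses, and you would then collect about 30 minutes after injecting. Your mice make the enzyme constantly, so there was no dose to wear off before harvest. Your 24 hours are counted from the cream, which both genotypes received on the same schedule.

Lyse the samples in buffer containing 2% SDS and protease inhibitors. Run roughly 50 µg from each mouse, distributing the four groups across your gels. Integrate the nitrotyrosine signal from the top of each lane to the bottom and normalize it to GAPDH.

Look first for an increase with imiquimod in the wild-type mice. If it is there, compare the inflamed genotypes, using the control-cream groups to account for any baseline difference. Weaker signal in the overexpressing mice would support less nitration, without telling you which nitrating species was involved. Similar signals can be reported as no detectable difference at this endpoint.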